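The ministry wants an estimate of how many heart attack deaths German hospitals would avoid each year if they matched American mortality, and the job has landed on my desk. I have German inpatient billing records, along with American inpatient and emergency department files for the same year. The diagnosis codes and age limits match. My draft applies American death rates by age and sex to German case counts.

That estimate depends on who becomes an inpatient. Germany normally bills deaths soon after arrival as admissions, while American hospitals may bill them as outpatient visits. My draft would therefore count fuller recording as avoidable death.

I'll count American emergency deaths without admission that list infarction first, E, and replace inpatient deaths over cases, D/N, with (D + E)/(N + E) in each age and sex group. As a check, I'll instead drop all same-day stays, survivors included, in both countries. I'll report conventional and aligned estimates, without calling the remaining excess preventable.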